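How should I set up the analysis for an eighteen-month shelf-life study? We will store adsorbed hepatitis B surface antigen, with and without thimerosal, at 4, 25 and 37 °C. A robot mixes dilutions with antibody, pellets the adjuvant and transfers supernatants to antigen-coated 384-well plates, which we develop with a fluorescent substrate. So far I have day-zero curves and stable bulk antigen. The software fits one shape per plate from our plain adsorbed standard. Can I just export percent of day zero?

Give each formulation its own reference first. Your robot transfers dissolved thimerosal along with the antibody, and it can reduce the upper plateau and change the slope, apparently by affecting the coating or antibody. Fluorescent detection does not remove that exposure. Dim wells count as extra antigen, and day-zero normalization may leave the error in place when shapes differ.

Run an unstressed reference of identical composition, thimerosal included, through the same dilutions as its samples. Fit signal = bottom + (top − bottom)/(1 + (x/EC50)^slope) against nominal concentration x. Reuse top, bottom and slope within that formulation only, check the fits, and export 100 × reference EC50/sample EC50.

Over eighteen months, a refrigerated reference may decay and understate losses. Consider making it fresh from stable bulk each assay day, adding thimerosal at a fixed time before testing, and reading even the 4 °C vials against it. That extension is untested, so verify recovery of known dilutions on your system.

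Matching conceals immediate preservative damage. Keep the thimerosal-free arm with its own reference, and check antigen-free placebo dilutions for interference.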